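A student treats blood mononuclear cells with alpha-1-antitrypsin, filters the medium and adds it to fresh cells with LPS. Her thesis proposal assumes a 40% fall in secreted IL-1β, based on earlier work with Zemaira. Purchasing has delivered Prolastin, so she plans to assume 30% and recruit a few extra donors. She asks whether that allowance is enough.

**What effect should she expect?** She should expect roughly zero, which extra donors cannot fix. Suppression tracks free Cys232 thiol, abundant in Zemaira after reducing purification but scarce in Prolastin.

**Would success against ATP-triggered release reassure her?** No. That assay favors oxidized protein, reversing the ranking.

**What should precede recruitment?** She should assay thiols fluorimetrically after buffer exchange, divide blank-corrected thiol molarity by protein molarity, and compare with an active lot. Because evidence is limited, she should pilot her lot, replacing it with thiol-rich material if inactive.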